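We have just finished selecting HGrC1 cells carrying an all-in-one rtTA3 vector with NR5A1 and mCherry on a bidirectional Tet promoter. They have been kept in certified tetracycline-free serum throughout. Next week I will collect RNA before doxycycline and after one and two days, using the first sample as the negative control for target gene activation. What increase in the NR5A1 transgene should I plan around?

Plan around a high starting level and little further increase. The familiar 10- to 100-fold rise assumes that nothing in the host activates the promoter. HGrC1, however, was immortalized using Tet-Off and still expresses tTA, which your tetracycline-free serum leaves fully active. Adding doxycycline exchanges one activator for another, so your intended negative control has probably been overexpressing NR5A1 since selection.

Look at mCherry in the untreated flask today. Then run a small version of your time course with matched untreated wells. For each sample, subtract the reference Ct from the transgene Ct to get ΔCt. Fold induction is 2^(untreated ΔCt − treated ΔCt). A value near one with plentiful transcript suggests that the promoter was on all along. This pilot matters because continuous expression is documented in this line, whereas the size of the drug response is only inferred.

If the baseline is high, treat the construct as constitutive. Identify target genes by comparing several NR5A1 clones with mCherry-only clones that went through the same selection.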